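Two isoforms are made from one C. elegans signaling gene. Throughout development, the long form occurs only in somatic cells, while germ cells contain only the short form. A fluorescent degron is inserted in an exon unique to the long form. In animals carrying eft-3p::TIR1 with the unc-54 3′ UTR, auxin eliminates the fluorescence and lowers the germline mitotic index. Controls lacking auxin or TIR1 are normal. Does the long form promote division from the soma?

Yes, and this follows from how the depletion arises.

1. Auxin-induced degradation requires active TIR1 and a degron-bearing protein in the same cell. For each tissue, protein lost = tagged protein otherwise present × fraction removed.

2. Calling a driver somatic assumes that the fraction removed in germ cells is zero. With this eft-3p construct, that fraction can be large. Findings vary by lab, so when germ cells contain the tagged protein, check their fluorescence under the actual treatment and compare germline-only with single-tissue depletion.

3. Here the other factor is zero. Germ cells never contain the long form, and their short form has no degron. The direct germline loss is therefore zero, however much TIR1 they express.

4. All of the degraded target was consequently somatic, and the controls show that neither auxin nor the tagged strain alone explains the defect.

Compare mitotic indices between treated and control animals in the standard way, and conclude that the long form promotes germ cell division non-autonomously. The result leaves open which somatic tissue is responsible and what the short form does.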